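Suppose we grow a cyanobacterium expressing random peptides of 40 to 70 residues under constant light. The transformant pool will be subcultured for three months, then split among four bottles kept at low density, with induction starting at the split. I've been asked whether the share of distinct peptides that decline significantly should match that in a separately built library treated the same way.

Self-shading comes to mind first, but dilute cultures should keep it minor.

The comparison assumes that every entry gets one independent vote. Long propagation can break that assumption, since a founder that leaves many slightly changed descendants votes once for each of them.

Three months might give each library its own large families, abundant enough to appear in every bottle. A harmful family in one would raise its share of decliners, and falsely tight intervals would make the libraries look fundamentally different. So I wouldn't count on a match, though whether this organism accumulates such families remains to be checked.

Since lengths vary, I'll use edit distance, taking in the flanks, and cluster each library by single linkage. I'll look for a span of cutoffs giving the same membership, and failing that, inspect alignments and report how the cutoff affects the answer. Each family gets one vote, cast by its most precisely measured peptide. Only then will I compare the declining fractions, with intervals based on family counts.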